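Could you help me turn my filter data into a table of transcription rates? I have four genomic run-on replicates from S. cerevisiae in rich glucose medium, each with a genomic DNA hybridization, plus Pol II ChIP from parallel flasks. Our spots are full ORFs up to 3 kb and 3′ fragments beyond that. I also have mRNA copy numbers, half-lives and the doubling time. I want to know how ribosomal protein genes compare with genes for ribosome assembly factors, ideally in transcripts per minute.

Your ribosomal protein genes are mostly short, which gives them an artificial advantage. Run-on signal drops with ORF length faster than Pol II ChIP does, even after division by genomic DNA. Lining up the two spot types at 3 kb leaves that slope inside each type. ChIP has no run-on labeling step, so let it decide how much slope to keep.

1. Divide each run-on signal by the genomic DNA signal from its own filter, then normalize and average replicates. Do not also divide by length.
2. Take coding-region ChIP values from your parallel flasks, preferably measured on the same probes.
3. Log2-transform both datasets and calculate z-scores across the genes they share. Record the log2 run-on mean and standard deviation (SD).
4. Separate full-ORF spots from 3′ spots.
5. In each group, fit lowess curves of z-score against length L, one per assay. Begin with a 20% span and widen it if they look noisy.
6. Compute bias(L) = run-on curve(L) − ChIP curve(L). This matters most. Use the curves because individual ChIP values also count inactive polymerases, and subtracting them would remove real gene differences.
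7. Inspect the fold error, 2^(bias × SD). If it stays near 1, no correction is needed.
8. Otherwise, compute corrected log2 rate = (run-on z − bias(L)) × SD + mean, back-transform and rank.
9. Confirm that the length trend now follows ChIP with no extra jump at 3 kb. Compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after.
10. Calculate steady-state rates as copies per cell × ln2 × (1/half-life + 1/doubling time), with times in minutes. Scale your values against roughly the top 2,000 genes. Ranks will not move.

Support comes from one yeast platform, and the correction's own benefit has not been isolated, so take step 9 seriously. You are assuming that ChIP's trend is real and elongation speed is uniform. Double-stranded spots also pick up antisense transcription.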